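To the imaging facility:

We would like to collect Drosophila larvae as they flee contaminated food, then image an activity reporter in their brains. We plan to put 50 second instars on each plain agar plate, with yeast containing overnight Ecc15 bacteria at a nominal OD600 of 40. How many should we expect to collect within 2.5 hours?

Your collection relies on bacteria being active in surroundings that merely look nourishing. Cells missing part of their diet may stay alive but idle. Fecal bacteria in diluted fecal liquid, for example, show almost no new DNA labeling until broth is added, probably because the liquid cannot sustain replication.

Here the doubtful diet is yeast on plain agar, and the lost activity is repelling larvae. Expect to collect essentially none, wasting your microscope session.

What lies beneath the food helps create the stimulus. Stationary-phase Ecc15 seems to need nutrients beyond the paste to resume metabolism. Put 100 µL patches on LB agar and wait 30 minutes before adding larvae. You can then expect roughly 40 of each 50 to leave within your collection period.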